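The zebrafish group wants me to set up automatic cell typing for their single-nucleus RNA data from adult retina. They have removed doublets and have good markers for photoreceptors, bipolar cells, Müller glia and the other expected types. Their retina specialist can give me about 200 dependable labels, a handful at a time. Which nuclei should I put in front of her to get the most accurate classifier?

My first instinct is that the strangest nuclei could be surviving doublets, so I might aim a little lower, at the 75th percentile of entropy. That would be a mistake. In cleaned single-nucleus data with 100 to 500 reliable labels, that choice consistently falls behind plain random sampling. Using the 25th percentile of maximum probability fails too. Perhaps such a band keeps serving up lookalike nuclei, though that idea is untested.

What consistently beats random is a marker-based start followed by labeling the most uncertain nuclei. So I will cycle through the retinal types, each time taking the remaining nucleus with the highest mean marker expression, until she has labeled 20. Then I will fit a random forest on 20 principal components of scaled, centered log expression, give her the 10 nuclei with the highest entropy, and refit.

If separate evidence confirms that a pick is a doublet or debris, I will replace it with the next in line. Being hard to classify is no reason to skip one. I will run 18 rounds from the top of the ranking.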